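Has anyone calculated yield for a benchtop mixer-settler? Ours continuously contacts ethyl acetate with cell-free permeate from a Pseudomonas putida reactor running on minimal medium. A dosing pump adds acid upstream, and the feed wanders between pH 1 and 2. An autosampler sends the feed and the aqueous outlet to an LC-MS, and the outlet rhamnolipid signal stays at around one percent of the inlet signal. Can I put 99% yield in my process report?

An aqueous outlet reading tells you only what has left the water, and that material has two places to go. It can enter the solvent or lodge in an interphase, a layer between the liquids that probably consists of proteins and peptides. Your signal could look the same with half the product sitting in the settler. Too much acid promotes this layer, as does too little, so feed pH is the first thing to fix.

1. Stay with minimal medium, because complex media supply extra peptides. Set aside some feed for analysis.
2. Run a batch check. Titrate feed to pH 3.0 with HCl, and bring it back with NaOH if it drops further. Do this before it meets solvent.
3. Combine 30 mL with 6 mL of ethyl acetate, and shake for half an hour at room temperature and about 250 rpm.
4. Centrifuge, examine the boundary and note both volumes. Ethyl acetate partly dissolves in water, so you cannot use the volume you added.
5. Draw off the clear top layer and save any interphase. Washing that material with fresh solvent is sensible but untested. Another pass on the depleted water will not retrieve it.
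6. Quantify rhamnolipid in the feed and both phases against suitable standards. Multiply by the volumes to get feed mass S, aqueous mass A and organic mass O.
7. Report O/S as recovery. Subtract it from removal, (S − A)/S, to estimate the trapped share. A drop in aqueous protein is supporting evidence, since it tends to follow interphase size.
8. As your system is new to this procedure, repeat in triplicate at pH 2, 3, 4 and 5. Pick the highest recovery with the cleanest boundary.

Then make the pump hold that value, and repeat the balance on the unit using volumes collected over one timed interval of steady operation. That check matters because the evidence for pH 3 is narrow, and trapping has been inferred rather than measured directly.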